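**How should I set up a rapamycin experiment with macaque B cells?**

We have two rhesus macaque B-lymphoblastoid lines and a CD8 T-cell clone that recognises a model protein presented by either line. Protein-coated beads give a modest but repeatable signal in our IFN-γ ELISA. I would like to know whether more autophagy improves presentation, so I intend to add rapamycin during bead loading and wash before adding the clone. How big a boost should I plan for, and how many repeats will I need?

**Best answer**

Plan for IFN-γ to fall, and give every bead condition a partner loaded with minimal peptide. Rapamycin-treated B-cell lines can stimulate T cells less well even after washing, and even with peptide that needs no processing. Viability, uptake and surface MHC-I may all look normal. Comparing treated and untreated bead wells therefore mixes any processing effect with general suppression.

The evidence is narrow and comes from human lines, so check the direction and size in a macaque pilot.

1. Titrate beads and peptide to similar responses below the plateau, since saturating peptide can conceal suppression. Run both with vehicle and every drug dose in both lines.

2. Within each experiment, calculate R = IFN-γ with drug / IFN-γ with vehicle for each antigen, then D = ln(R for beads) − ln(R for peptide). Test D against zero across experiments. Two reduced ratios with D near zero suggest general suppression. A nonzero D indicates something specific to beads, provided suppression scales both arms equally.

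3. Budget about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05. Here d is the log effect you want to detect and s is its standard deviation between pilot experiments. Use ln(R) for the overall drop and D for processing.

4. Transfer supernatant from washed, treated cells onto T cells responding to untreated, peptide-loaded cells. Inhibition points to carryover. Neither carryover nor impaired B-cell stimulation is established as the cause.

5. Confirm with a second manipulation, measuring labelled-bead uptake and surface MHC-I each time. Starvation can raise uptake, while chloroquine, cathepsin S inhibition and 3-methyladenine can depress peptide responses, so keep both arms. No change after partial ATG5 knockdown tells you little.

Credit processing only with an effect that differs from the peptide arm and that uptake cannot explain.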